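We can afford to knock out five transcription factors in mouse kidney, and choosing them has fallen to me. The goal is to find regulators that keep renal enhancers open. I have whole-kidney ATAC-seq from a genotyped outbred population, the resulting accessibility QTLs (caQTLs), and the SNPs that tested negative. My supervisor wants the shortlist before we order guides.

A ranking from pooled motif disruption could overlook factors confined to one nephron segment, because other cells' caQTLs dilute them. I will first take each cell type's open regions from an independent, age-matched kidney single-cell ATAC atlas. Within each set, Fisher's exact test will tell me whether caQTLs alter a motif more often than non-associated SNPs from those same regions, which controls for local motif content. After correcting across motifs and sets, I will choose from these hits and the pooled ones, favoring factors expressed where the affected regions are open.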